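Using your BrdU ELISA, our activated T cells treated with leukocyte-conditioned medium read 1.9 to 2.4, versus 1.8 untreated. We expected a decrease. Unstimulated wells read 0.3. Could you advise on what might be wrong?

The likeliest problem is that the signal is near saturation, which can hide inhibition. Your controls show that activation and detection worked, but readings around 2 often plateau, so the apparent increase may mean little. Try 25,000, 50,000 and 100,000 cells per well with a two- to four-hour BrdU pulse, and shorten substrate development until activated controls read about 1.0. If doubling the cells barely raises the signal, you are outside the useful range.

The conditioned medium may also really support growth, since leukocytes can release IL-2 and other cytokines, or carry over the stimulus used on them. Compare 10, 25 and 50% against identically incubated cell-free medium containing the same additives, and use submaximal T cell stimulation. A rise in unstimulated T cells given conditioned medium suggests a carried-over mitogen, so wash the leukocytes after stimulation and before collection. If you used human neutrophils, medium collected within a day can boost proliferation, as their arginase needs two to three days to deplete arginine. Timing may vary, so compare 24, 48 and 72 hours of conditioning in about 150 µM arginine.

Less likely, transferred leukocytes or microbes are incorporating BrdU. Wells with conditioned medium but no T cells will reveal this, and spinning and 0.2 µm filtration will remove them.

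Read the T cells at both 48 and 72 hours, because untreated cultures may peak earlier and look lower in a late pulse. If the increase persists, check by CFSE dilution with live cell counts. Agreement would mean that your medium is stimulatory under these conditions.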